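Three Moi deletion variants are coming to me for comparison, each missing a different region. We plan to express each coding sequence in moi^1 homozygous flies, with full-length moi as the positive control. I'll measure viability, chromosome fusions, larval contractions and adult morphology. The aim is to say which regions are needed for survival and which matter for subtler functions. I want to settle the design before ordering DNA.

The backbone has to change first. Moi shares its transcript with dTgs1, and although they work independently, moi^1 homozygotes have only about half as much brain dTgs1 as heterozygous larvae. Full-length moi rescues lethality without repairing that. My positive control would crawl poorly, and about a fifth of its adults would have faulty wing expansion and ptilinum retraction. I could easily mistake the same defects in a variant for a subtle Moi function.

1. I'll use the tubulin-driven, complete moi-dTgs1 genomic fragment as the positive control. It restores dTgs1, improves larval movement and makes adult defects much rarer.

2. I'll build each in-frame deletion into that fragment, preserving the entire dTgs1 coding sequence. Disabling the enzyme to limit dosage would bring back nearly all the adult defects, and one or two copies of the complete construct are compatible with viability.

3. I'll match insertion site, copy number and background across the lines.

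4. Since the deletions are new constructs, I'll measure dTgs1 in each. That takes three independent blots with 10 to 15 larval brains per sample, custom rabbit anti-dTgs1 at 1:5,000, HRP secondary at 1:5,000 and HRP-conjugated anti-actin at 1:100,000. The value I want is the roughly 60 kDa signal over actin, divided by that ratio in the control.

5. Alongside viability and fusions, I'll measure contractions per minute in third instars on 1% agarose. I'll work blind, with 10 to 12 larvae of each genotype and ten repeated measurements.

6. I'll inspect wings and ptilinum in every emerging adult, including the misshapen flies that would normally be thrown away.

For any variant with low dTgs1, I'll troubleshoot the construct before interpreting its movement or wings. Where dTgs1 is restored, I'll use differences from the complete wild-type construct to map what each region of Moi does.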